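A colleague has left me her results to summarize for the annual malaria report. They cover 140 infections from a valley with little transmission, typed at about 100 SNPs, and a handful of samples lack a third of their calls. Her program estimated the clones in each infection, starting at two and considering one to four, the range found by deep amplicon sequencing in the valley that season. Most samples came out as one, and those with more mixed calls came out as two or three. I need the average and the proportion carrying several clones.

Most people would simply average her estimates and count the samples above one. Before doing that, I should recall when this goes wrong with THE REAL McCOIL's categorical method, which she used. At low transmission, a maxCOI far above anything locally plausible can let single-clone samples receive very high estimates despite having no heterozygous calls. Samples with many missing or minor-allele calls are the usual victims, and a few can pull up the mean.

I do have low transmission and some patchy samples. However, her run stopped at four, which is the maximum supported by independent genotyping in the same place and season, and her starting value lay within that range. The excess headroom is absent. Nothing reaches the cap, so I see no sign that it is hiding complex infections, and the higher estimates belong to samples with more mixed calls, as they should.

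I will use the results as they stand. I will report the mean and the fraction of the 140 infections with more than one clone, giving their uncertainty and stating her settings.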